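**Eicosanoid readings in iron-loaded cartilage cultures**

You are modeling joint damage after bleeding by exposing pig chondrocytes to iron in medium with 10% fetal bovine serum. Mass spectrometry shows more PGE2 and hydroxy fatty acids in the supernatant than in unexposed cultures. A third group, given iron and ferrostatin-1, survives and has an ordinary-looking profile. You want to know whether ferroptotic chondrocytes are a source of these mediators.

Every well that received ferrostatin-1 also received iron, so the rescued group has no baseline of its own. The drug can reduce prostaglandin secretion without any death stimulus, and an ordinary-looking value could therefore conceal a continuing response to iron. Evidence for this suppression comes from mouse fibroblasts, so measure it in chondrocytes.

**Fix the layout.** Culture cells with and without iron, each with and without ferrostatin-1. Incubate complete medium without cells for the same period. Use one serum lot, and record cell counts and viability.

**Check the rescue.** For each analyte, verify that the drug-only value is quantifiable. Calculate the fold change caused by iron separately with and without the drug, including confidence intervals. Test the iron-by-drug interaction by two-way ANOVA on logged concentrations. A fold change that clearly shrinks to about one supports ferroptosis dependence, whereas an unchanged one cannot establish it.

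**Check the source.** Serum supplies oxylipins that viable cells consume. Accept net release only where iron-treated cultures exceed both unexposed cultures and cell-free medium. Other increases may be unconsumed serum lipids.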